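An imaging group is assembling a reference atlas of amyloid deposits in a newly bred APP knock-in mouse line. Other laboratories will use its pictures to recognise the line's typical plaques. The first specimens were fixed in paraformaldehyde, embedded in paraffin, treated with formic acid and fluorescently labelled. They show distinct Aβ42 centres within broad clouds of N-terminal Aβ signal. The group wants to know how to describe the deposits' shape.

A stained plaque shows whatever peptide was held in place by fixation, survived retrieval and became accessible to antibody. Formic acid exposes Aβ but also dissolves aggregates. If paraformaldehyde holds rapidly formed mouse plaques more weakly than human ones, compact deposits could emerge as clouds. This mechanism is unproven and probably incomplete, since haze also follows citrate retrieval.

Because citrate reveals Aβ42 poorly, the useful variable is fixation. Bouin's and Davidson's fluids give solid plaques in NL-G-F mice. Because animals differ, the comparison belongs within one brain. Because Aβ42 hardly responds to fixative, the readout must include Aβ38 and N-terminal Aβ.

The procedure follows. Perfuse a few mice with saline, then immediately fix opposite hemispheres for a day in paraformaldehyde and Davidson's (37% formaldehyde, 95% ethanol, glacial acetic acid and water, 2:3:1:3). Cut 6 µm paraffin sections, dewax, apply 98% formic acid for four minutes, and stain and image identically.

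A new line needs this pilot, as the evidence is qualitative and comes from other lines. If the clouds become solid, build the atlas from Davidson's tissue.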